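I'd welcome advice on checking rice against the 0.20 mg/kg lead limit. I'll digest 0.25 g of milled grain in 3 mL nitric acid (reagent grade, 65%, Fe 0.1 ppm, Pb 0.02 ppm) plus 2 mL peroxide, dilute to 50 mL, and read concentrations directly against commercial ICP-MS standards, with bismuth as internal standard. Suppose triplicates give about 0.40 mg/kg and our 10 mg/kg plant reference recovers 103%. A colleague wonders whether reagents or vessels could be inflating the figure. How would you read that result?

That result would not show that the rice exceeds the limit. Your colleague's concern is justified, because the nitric acid alone could supply most of the lead.

Three millilitres of 65% acid weighs about 4.2 g, so at 0.02 ppm it carries roughly 84 ng of lead. Attributed to 0.25 g of rice, that is about 0.34 mg/kg of your 0.40, leaving around 0.06 before considering the peroxide or vessels. The label figure may be a maximum specification, so you cannot simply subtract it and pass the rice either.

Your checks would miss this contamination. The commercial standards have not been through the digestion, bismuth corrects for drift and signal suppression but not added lead, and the triplicates all receive the same acid. The reference is too concentrated to help. At the same sample mass, an extra 0.34 mg/kg on top of 10 gives about 103% recovery, just what you would be seeing.

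Repeat the digestion with trace-metal-grade acid and peroxide in acid-cleaned vessels, and carry at least three blanks through the whole procedure. The limit corresponds to only 1 µg/L in your final solution, so aim for consistent blanks below roughly 0.1 µg/L and subtract their mean. Include a rice flour reference certified near 0.2 mg/kg, and judge compliance from the blank-corrected result once that reference recovers properly.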